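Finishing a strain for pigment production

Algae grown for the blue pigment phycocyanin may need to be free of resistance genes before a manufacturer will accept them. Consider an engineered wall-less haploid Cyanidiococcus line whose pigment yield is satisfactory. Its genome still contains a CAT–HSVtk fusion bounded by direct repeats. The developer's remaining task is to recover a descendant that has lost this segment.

Convention pairs HSVtk with ganciclovir, but this drug, although effective in Galdieria, hardly slows CAT–HSVtk Cyanidiococcus. Carriers consequently crowd out the rare recombinants. Substitute 5-fluoro-2′-deoxyuridine (5-FdU) at 10 µg/mL in acidic medium lacking chloramphenicol. HSVtk turns it into a thymidylate synthase inhibitor, killing most carriers within seven days while sparing wild type. Marker-free cells emerge after roughly three weeks and are then cloned and checked by PCR. These conditions rest on one genetic background, so a production line needs its own dose series alongside wild type.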